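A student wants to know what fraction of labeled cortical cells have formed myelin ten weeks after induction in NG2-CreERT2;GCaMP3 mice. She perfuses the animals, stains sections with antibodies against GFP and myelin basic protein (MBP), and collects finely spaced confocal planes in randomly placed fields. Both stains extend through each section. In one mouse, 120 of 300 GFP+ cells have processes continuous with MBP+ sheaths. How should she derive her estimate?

Use the ordinary proportion, 120/300, or 40%.

To see why, suppose there are M myelinating and E earlier labeled cells, detected with probabilities p and q. The observed fraction is approximately pM/(pM + qE). When cells are chosen by native GCaMP3 fluorescence in live slices, dimming with maturation pushes p below q, and myelinating cells are undercounted.

Here, anti-GFP staining reveals even cells with faint native fluorescence. With p and q about equal, they cancel, leaving M/(M + E). She can calculate this for each mouse without correction.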